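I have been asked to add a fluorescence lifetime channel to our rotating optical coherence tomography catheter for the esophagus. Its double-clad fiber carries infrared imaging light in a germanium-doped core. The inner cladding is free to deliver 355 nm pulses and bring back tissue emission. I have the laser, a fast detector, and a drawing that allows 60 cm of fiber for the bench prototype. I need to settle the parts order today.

Ordinarily I would remove fiber fluorescence with filters, but it shares the tissue's spectrum. Timing should work better. With cladding launch, the glow is mostly a prompt flash from the input end, and the remaining length mainly delays the tissue signal, by about 10 ns per meter out and back. My 60 cm buys only 6 ns, so I will order about 1.6 m and analyze from the dip between the two pulses onward. That length rests on one system's experience. If my saline trace is still falling inside the gate, I will go longer.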